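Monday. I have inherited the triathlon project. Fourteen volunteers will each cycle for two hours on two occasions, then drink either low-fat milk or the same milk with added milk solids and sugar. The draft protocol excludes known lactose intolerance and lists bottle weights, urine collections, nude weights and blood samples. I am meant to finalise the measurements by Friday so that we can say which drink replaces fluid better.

Water that never appears as urine has not necessarily stayed in the body. Unabsorbed carbohydrate holds it in the bowel, and hard exercise may impair absorption even in our screened volunteers. The enriched milk could save urine while losing as much or more in stool. A crossover will not cancel a loss caused by one drink.

My priority is therefore to collect stool separately from urine on both visits, weighing each one and noting its consistency.

I also need true water intake, meaning drink mass minus solids, plus water from food and other drinks. I will log lactose content and carbohydrate per kilogram.

After a day of meals low in fermentable carbohydrate, volunteers will give breath hydrogen readings and symptom ratings at baseline and half-hourly for at least four hours. A rise above 10–20 ppm suggests malabsorption, even without symptoms, but cannot tell me the volume lost. Both can peak at three to four hours, so I will phone about later diarrhoea.

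For each visit, I will calculate:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

I can dry samples for the fraction or try 0.75 through 0.90. If that range changes the winner, my answer is unresolved.

I will compare drinks within each person, enter zero for no bowel movement, and plot everyone, since a couple of bad afternoons could dominate the mean. Then I will check against nude mass change, plasma osmolality and plasma volume, remembering that the scales include fluid still in the gut.

If collections are missed, I will ask about bowel movements, give retention as an upper bound, and state what extra loss would erase the difference.

The evidence is slim, so I cannot assume enriched milk is worse. If water intake matches and stool losses and malabsorption prove negligible, the urine comparison will do.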